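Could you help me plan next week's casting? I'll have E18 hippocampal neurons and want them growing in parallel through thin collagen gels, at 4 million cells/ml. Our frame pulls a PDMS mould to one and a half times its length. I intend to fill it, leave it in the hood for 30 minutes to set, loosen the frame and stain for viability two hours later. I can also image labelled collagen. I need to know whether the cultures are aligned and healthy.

The alignment you will image is created as the mould shortens and turns freshly formed, short fibrils, while your stain only captures how the cells look that afternoon. With a 50% stretch and 30 minutes in the hood, expect mostly live staining at two hours and few survivors on day 3. Expect buckled fibrils and a wrinkled surface too.

The main change is to loosen the frame at about five minutes, which gives living neurons with aligned neurites. It remains open whether the long hold harms them mechanically at release or by keeping them from medium, but you needn't resolve that to proceed.

1. Use 1 mm PDMS with a well 0.35 mm deep. Coat it with dopamine hydrochloride at 2 mg/ml in 10 mM Tris, pH 8.5, for two hours. Rinse it and let it dry.
2. Mount it so that the pull runs across the direction you want the neurites to take.
3. Suspend your cells in neutralized collagen at 2.5 mg/ml, and load it ice-cold.
4. Loosen the frame after about five minutes at room temperature. The gel should still be partly runny. Don't rush it, as three minutes gives poor alignment.
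5. Move it to 37 °C for 30 minutes, then cover it with medium.
6. Make an unstretched control with the same five-minute hold. One left out for half an hour could disguise any loss.
7. Check your collagen's pace by imaging just before loosening and after setting. Wait longer if no fibrils have appeared, and go sooner if long ones end up buckled. When adjusting, begin with the shortest hold that aligns well.
8. On day 3, compare the aligned gels with the control by live/dead staining and a metabolic assay.

Call the cultures healthy only on the strength of that last comparison.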